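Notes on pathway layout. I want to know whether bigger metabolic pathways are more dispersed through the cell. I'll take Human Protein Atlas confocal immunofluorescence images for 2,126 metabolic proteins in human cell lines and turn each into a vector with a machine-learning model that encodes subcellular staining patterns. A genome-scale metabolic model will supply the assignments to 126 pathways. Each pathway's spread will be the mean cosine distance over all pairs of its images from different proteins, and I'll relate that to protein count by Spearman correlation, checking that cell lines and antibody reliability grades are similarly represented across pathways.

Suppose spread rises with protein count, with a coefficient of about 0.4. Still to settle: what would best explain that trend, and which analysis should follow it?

Could more members alone raise the spread? That would happen with maximum distance or volume occupied, but the mean over pairs has the same expectation whatever the number of proteins drawn from a given pool. Small pathways will just be noisier. With cell lines and antibody grades also balanced, the best explanation is that larger pathways really contain more varied localisations, probably because their reactions span more compartments.

Next I should cluster each pathway's proteins by image vector, label the clusters with Atlas organelle annotations and map them onto the reaction network. That will test whether compartment diversity accounts for the trend, and whether big pathways divide into locally concentrated modules.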